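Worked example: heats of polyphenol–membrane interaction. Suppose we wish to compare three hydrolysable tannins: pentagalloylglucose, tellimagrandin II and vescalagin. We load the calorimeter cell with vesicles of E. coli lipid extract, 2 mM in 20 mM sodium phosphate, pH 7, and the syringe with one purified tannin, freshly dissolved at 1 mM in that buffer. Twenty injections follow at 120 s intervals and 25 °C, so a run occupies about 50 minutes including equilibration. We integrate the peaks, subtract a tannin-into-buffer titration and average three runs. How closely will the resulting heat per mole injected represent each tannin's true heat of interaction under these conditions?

My first thought is whether the tannins survive the run, since galloyl and related groups can autoxidise and their esters can hydrolyse. To reorder clearly different heats, I would need to lose a substantial fraction of one compound, perhaps tens of percent, within 50 minutes. Those reactions become fast in alkali or on heating, whereas these solutions are fresh, neutral and at 25 °C, with no added oxidant. My rough expectation is a loss of a few percent at most, and less for the early injections. The blank also ages on the same schedule, so it removes much of any background reaction heat, although it cannot restore lost tannin.

Next I wonder about self-association, particularly of pentagalloylglucose at 1 mM. Aggregates dispersing on injection would contribute heat, but the same dilution occurs in the blank, so this should largely cancel. The remainder matters mainly for a weak interactor, as I expect the rigid, hydrophilic vescalagin to be.

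I also need to keep the units straight. Heat per mole injected reflects both the fraction that binds and the enthalpy of binding, so a small signal could mean little binding. That would matter if I claimed an enthalpy per mole bound, but it is part of the quantity being compared here.

I therefore expect the corrected heats to represent each tannin's interaction under these conditions well, roughly within 5–10% for clear signals, with larger relative uncertainty near the blank. Breakdown is unlikely to distort the ranking, and I would run the comparison as described.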